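When does a blank mean that nothing happened? In the adult fruit fly gut, the standard reporter of Notch signalling lights up cells called enteroblasts and leaves stem cells at background. The stem cells do signal, weakly, as a more sensitive reporter shows.

In mouse brain, neurons can be labelled by using a dilute driver vector to activate a fluorescent one. A dilution that suits the hippocampus leaves infected cerebellar Purkinje cells dark, probably because their activation threshold is higher. Each method, fitted to a ready responder, makes a less ready one look incapable.

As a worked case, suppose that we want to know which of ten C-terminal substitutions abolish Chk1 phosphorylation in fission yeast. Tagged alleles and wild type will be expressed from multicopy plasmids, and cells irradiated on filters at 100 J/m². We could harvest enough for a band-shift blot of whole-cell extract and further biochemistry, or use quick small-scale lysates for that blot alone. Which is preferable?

Wild type corresponds to the enteroblast or hippocampal neuron, and an impaired mutant to the cell left dark. It is a particular property of Chk1 that multicopy expression lowers the shifted fraction. A substitution can lower it beyond detection, making a helpful residue appear essential. The remedy follows the fly example, since it changes the detector, whereas the neurons need more driver. How often mutants are missed is unknown.

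Choose the larger harvest, because a missing shift leaves a mutant unresolved even beside a shifting wild type. Accept clear induced shifts as positive. For the rest, rotate 10 mg of extract with mouse anti-tag antibody for an hour at 4°C, then with protein A beads for another hour. Wash three times, boil, and divide between two 8% gels. Probe one for phospho-S345 and the other with rabbit anti-tag. A reproducible damage-induced band, however weak, scores "yes". Its absence scores "no detectable S345 phosphorylation" only when recovery is comparable to wild type, wild type responds, and S345A and empty vector are blank.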